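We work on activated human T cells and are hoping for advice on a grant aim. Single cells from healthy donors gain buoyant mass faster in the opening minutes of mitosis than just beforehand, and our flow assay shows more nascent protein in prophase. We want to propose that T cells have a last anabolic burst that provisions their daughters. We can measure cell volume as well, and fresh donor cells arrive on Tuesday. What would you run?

Use Tuesday's cells to see whether the burst survives without mitotic swelling. Solutes entering a swelling cell can add weight while translation rises independently, so your flow result cannot vouch for the slope.

Split each donor's culture between vehicle and EIPA, kept on from one to four hours before mitosis. Try 10 µM, then tune it until swelling is suppressed and G2 growth is normal. Weigh every minute. Divide the slope over mitosis's first 15 minutes by that over G2's last 30, after normalising each to its mean mass. The gap between the arms' mean ratios estimates what swelling adds.

Alongside, pulse both arms with O-propargyl-puromycin for ten minutes, without mitotic arrest. Compare prophase cells, positive for phospho-histone H3 and cyclin A, with G2 cells in the same tube.

If the burst disappears with translation intact, call it swelling-associated and report translation separately. If it persists, your proposal gains support. If translation falls too, the test is inconclusive. This control rests on one mouse line and EIPA has other effects, so keep those checks for every donor.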